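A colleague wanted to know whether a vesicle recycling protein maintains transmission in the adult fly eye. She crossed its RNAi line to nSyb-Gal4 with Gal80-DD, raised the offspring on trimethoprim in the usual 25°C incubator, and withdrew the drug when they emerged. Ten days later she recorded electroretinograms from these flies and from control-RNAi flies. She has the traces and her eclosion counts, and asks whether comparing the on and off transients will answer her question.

These recordings cannot separate a synapse that deteriorated from one that never formed properly. At 25°C, trimethoprim-stabilized Gal80-DD leaves considerable nSyb-Gal4 activity, so the RNAi may have acted while the visual system was being built. Her eclosion counts offer little reassurance, because impaired flies can emerge in normal numbers.

The most useful change is colder rearing. She should repeat both crosses on 1 mM trimethoprim at 18°C and leave them there through pupation, allowing about three weeks. Newly emerged adults should go onto drug-free food at 25°C. Cooling probably brings Gal4 output down to a level the repressor can contain.

She should then record on day 1 as well as day 10, and test day-1 climbing in siblings. An immediate deficit in either suggests developmental knockdown. She should also examine vesicle recycling at larval terminals, since RNAi can disturb cells even when a reporter is invisible.

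Support for this regimen comes from one driver and one RNAi line, so hers needs a pilot. Even with clean checks, she should call early knockdown strongly reduced rather than absent.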